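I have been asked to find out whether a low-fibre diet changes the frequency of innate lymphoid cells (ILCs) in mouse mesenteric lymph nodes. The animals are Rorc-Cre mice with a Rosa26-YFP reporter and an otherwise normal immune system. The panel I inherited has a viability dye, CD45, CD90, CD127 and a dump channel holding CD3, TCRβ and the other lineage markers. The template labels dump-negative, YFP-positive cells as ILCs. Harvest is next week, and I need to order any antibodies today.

First I must add CD5, in its own channel, and exclude the cells that stain for it. Rorc fate mapping also labels αβ T cells, which vastly outnumber ILCs and can turn down CD3 and TCRβ together. Those escapees could fill roughly 40–80% of my gate, but they keep CD5 high. CD90 and CD127 won't help me because both cell types carry them, and dim cells are hard to resolve in a crowded dump.

I will gate live, single, CD45-positive, dump-negative, YFP-positive cells, then plot CD5. A fluorescence-minus-one tube and each sample's own T cells will set my boundary. For every mouse I will record the CD5-positive fraction, f, and report the apparent frequency multiplied by (1 − f), with the plot beside it. Diet might change f itself, so one shared correction won't do.

My rough range rests on limited evidence from other tissues. To check it in nodes, I will sort both CD5 fractions and compare Trac and Trdc transcripts with αβ T, γδ T and non-T controls.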